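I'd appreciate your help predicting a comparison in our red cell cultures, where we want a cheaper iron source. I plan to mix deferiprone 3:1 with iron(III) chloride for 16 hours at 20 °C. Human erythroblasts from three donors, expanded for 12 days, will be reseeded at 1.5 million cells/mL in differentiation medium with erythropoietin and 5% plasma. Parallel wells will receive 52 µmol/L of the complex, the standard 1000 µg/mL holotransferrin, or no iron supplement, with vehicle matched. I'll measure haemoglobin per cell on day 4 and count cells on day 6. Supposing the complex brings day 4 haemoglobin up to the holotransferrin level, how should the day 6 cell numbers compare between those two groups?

If I imagine this going wrong despite good controls, the likeliest story is that day 4 haemoglobin looks fine because I measure it per surviving cell, while the complex has been killing cells or slowing division. Neither the vehicle nor the unsupplemented wells would reveal that, so I need to judge how plausible it is.

I'll start with iron toxicity. Holotransferrin at 1000 µg/mL is about 12.5 µM protein carrying 25 µM iron, so 52 µM complex doubles the supply. To cause damage, a meaningful fraction would have to become redox-active. At 3:1 and neutral pH, deferiprone fills all six coordination sites and holds iron(III) tightly, leaving little to react. The plasma also supplies roughly 1.5 µM transferrin, which can be reloaded from the complex and deliver iron through the normal receptor route. Since erythroblasts channel large amounts of iron into haem, a twofold increase in chelated supply seems unlikely to overwhelm them.

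The opposite worry is that each iron consumed releases three deferiprone molecules, which could withhold iron from ribonucleotide reductase and slow division. As a rough estimate, 5 million cells/mL making 20 to 30 pg of haemoglobin each would use 6 to 9 µM iron, freeing about 20 to 30 µM ligand. That could matter in iron-poor medium, but here more than 40 µM iron would remain in the complex. The ligand also accumulates mostly as the cells finish their last divisions, and matching haemoglobin on day 4 argues against significant iron starvation.

I therefore expect day 6 cell numbers to be about the same with the complex as with holotransferrin, within ordinary donor variation. The extra iron should not raise the yield, because once iron is sufficient, the differentiation programme limits the remaining divisions. The unsupplemented wells should be paler and probably yield fewer cells.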